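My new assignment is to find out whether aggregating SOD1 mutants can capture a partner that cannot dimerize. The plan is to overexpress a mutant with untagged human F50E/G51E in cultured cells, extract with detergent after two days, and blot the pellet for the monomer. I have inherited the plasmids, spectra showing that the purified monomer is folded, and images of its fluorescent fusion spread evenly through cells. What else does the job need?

Nobody has fractionated the monomer alone. Overexpressed for 48 hours in HEK293FT cells, it pellets roughly as heavily as A4V, so I could see apparent capture without any mutant. The spectra and images cannot reassure me, because neither measures detergent solubility in cells. I will first express it alone, matching tag, cells, expression level, timing and detergent, and calculate pellet signal divided by supernatant signal beside wild-type and A4V standards. Only if its ratio is near wild type will I use its appearance in the pellet as my readout.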